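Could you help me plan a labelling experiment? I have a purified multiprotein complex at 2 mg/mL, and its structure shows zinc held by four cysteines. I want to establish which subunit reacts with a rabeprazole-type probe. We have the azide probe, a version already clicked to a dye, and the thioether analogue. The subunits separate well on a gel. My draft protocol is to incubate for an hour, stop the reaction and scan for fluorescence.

Make two changes: have N-ethylmaleimide (NEM) present from the start, and label for only minutes. The adduct is an exchangeable disulfide. Surface cysteines, neighbouring subunits and ligands released when the modified site loses zinc can all remove or relocate it, and stopping the reaction later cannot reverse that. NEM caps these thiols, whereas cysteines holding zinc are largely spared and still capture the probe.

1. Thaw the complex on ice. Dilute it to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, with no reductant or chelator.
2. Add 10 µL of freshly prepared 40 mM NEM in that buffer to 10 µL of protein. Wait 10 minutes at room temperature, and avoid overrunning, since zinc gives incomplete protection.
3. Do not remove the NEM. Add 10 µL of 3 µM dye-linked probe, giving 1 µM probe and about 13 mM NEM.
4. Allow 2.5 minutes at room temperature. For the azide version, use 2 µM final for 10 minutes, adding NEM simultaneously.
5. Put dye-linked samples straight into non-reducing sample buffer. Take azide samples immediately through copper-free click chemistry first. Run the gel, scan it and stain for total protein.
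6. Include three controls that should lack signal: the thioether analogue, reduction after labelling, and 2.5 mM EDTA with 1% SDS. Neither EDTA alone nor NEM pretreatment is a negative control.
7. Compare 0, 1, 10 and 50 mM NEM, and adopt the lowest concentration giving a sharp, selective band. The evidence for the benefit is narrow and qualitative, so this check matters.
8. Measure intact masses after NEM alone. The gain divided by 125 Da should approximate the number of non-coordinating cysteines.
9. Confirm the site by mutating several ligands separately, as one may be dispensable.

This much NEM can destroy some sites, so use the result to identify the subunit and not to measure occupancy.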